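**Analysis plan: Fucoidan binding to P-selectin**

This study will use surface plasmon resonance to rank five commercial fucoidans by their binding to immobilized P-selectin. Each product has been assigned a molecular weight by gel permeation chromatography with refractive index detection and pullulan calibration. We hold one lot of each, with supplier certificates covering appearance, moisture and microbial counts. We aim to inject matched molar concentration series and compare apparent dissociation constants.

A lot will enter the binding comparison only after its fucose and sulfate have been confirmed. Neither the certificates nor elution times establish identity, and a believable size can come from a powder without detectable fucoidan. We could otherwise rank a different substance as a weakly binding fucoidan and assign it a meaningless constant.

**Sampling.** We will test each powder before any dialysis or buffer exchange, alongside a verified fucoidan if available. Measurements we cannot make will be outsourced.

**Infrared screen.** We will look for sulfate at 1210–1260 cm⁻¹ and flag any lot without it. Absorption near 1620 cm⁻¹ will be noted as possible uronic acid. Bands at 1000–1100 cm⁻¹ will not count toward identity, since mannitol produces them too.

**Sugar content.** A 10 mg portion will be hydrolyzed for two hours at 120 °C in 2 M trifluoroacetic acid, dried, redissolved and filtered. Anion-exchange chromatography with pulsed amperometric detection will be calibrated with fucose, glucose, mannitol and uronic acids. We will measure free sugars in an unhydrolyzed aliquot and read mannuronic and guluronic acids as evidence of alginate. Results will be given in mg per gram of powder, because fucose can dominate the detected sugars while contributing little mass.

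**Sulfation.** Combustion will provide carbon and sulfur, with plasma emission spectrometry used for trace sulfur. Taking residues as six-carbon units and all sulfur as bound sulfate, we will calculate sulfates per sugar as 2.25 × (%S/%C).

**Inclusion.** Lacking validated cutoffs, we will require agreement among the methods, with fucose a major component and sulfate clearly present. Lots missing either will be replaced, without drawing conclusions about the supplier's other lots. Those dominated by other components will be reported separately as mixtures.

**Binding analysis.** Only confirmed lots will receive nominal molarities and fitted constants, and confirmation does not guarantee binding. Any earlier injections will be logged by lot and mass concentration as "sold as fucoidan, identity unverified."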